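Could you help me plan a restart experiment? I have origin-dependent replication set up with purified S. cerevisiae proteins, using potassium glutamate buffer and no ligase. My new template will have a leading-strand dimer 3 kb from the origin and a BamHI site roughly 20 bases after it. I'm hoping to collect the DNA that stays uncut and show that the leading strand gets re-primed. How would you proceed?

Your one site is enough, but some lagging-strand daughters also survive BamHI, so uncut DNA alone won't prove re-priming.

Cut the labelled products near the origin, gel-purify full-length DNA and digest with BamHI. Add DpnI (1 μL of a 1:25 dilution) for the last 5 min. Run a native gel, then a denaturing second dimension. Look for the 3 kb stall, shortened by your origin cut, together with a restart strand. Okazaki fragments mark the wrong daughter. Call it re-priming when both strands vanish with undamaged template and, separately, without Mcm10.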